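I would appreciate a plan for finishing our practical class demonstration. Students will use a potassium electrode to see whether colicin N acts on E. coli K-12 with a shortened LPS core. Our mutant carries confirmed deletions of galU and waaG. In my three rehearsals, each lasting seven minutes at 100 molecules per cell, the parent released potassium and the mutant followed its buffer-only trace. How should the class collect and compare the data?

Your pair of strains is suitable, and a standard comparison will do. Trouble arises when a control lacks only a precursor supplier such as galU, since enough glucose may still reach the LPS to allow almost normal efflux. Your strain also lacks waaG, the transferase that attaches the first glucose, so any remaining UDP-glucose cannot be used to build that receptor. Your rehearsals have already checked it in the readout the class will use.

Keep the same dose and duration. Give each group about five billion washed, mid-log cells in 6 ml at 37°C, avoiding high salt. Let the cells take up potassium for about five minutes, add colicin a minute after the baseline settles, and take readings every five seconds. Include an untreated sample of each strain.

Have students zero the traces at addition, subtract untreated drift, and express the mutant's initial slope as a fraction of the parent's across at least three independent runs. They can read a flat mutant trace as showing that rapid efflux needs the missing part of the core.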